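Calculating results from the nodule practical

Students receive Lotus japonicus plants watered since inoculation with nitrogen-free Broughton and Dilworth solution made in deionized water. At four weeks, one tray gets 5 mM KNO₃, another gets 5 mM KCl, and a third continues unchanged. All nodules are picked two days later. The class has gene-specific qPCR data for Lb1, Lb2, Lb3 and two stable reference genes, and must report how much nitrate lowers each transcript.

Repression is understated when controls receive background nitrate, since even 0.5 mM lowers leghemoglobin transcripts. These controls received none, so the ordinary calculation is right.

1. Normalize efficiency-corrected quantities to the geometric mean of the references, which accounts for differences in input.
2. Confirm that the KCl tray resembles the unchanged tray, so that salt does not explain the response.
3. Divide unchanged expression by nitrate-treated expression for each gene. Report this as fold repression without adjustment, because the baseline is already free of nitrate.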